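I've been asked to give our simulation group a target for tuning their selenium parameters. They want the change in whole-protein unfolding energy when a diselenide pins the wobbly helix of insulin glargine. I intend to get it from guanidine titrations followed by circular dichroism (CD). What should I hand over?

Their parameters will inherit any error in my target. With this bridge, two-state CD fitting predicts about fivefold core protection, yet the slowest amide's hydrogen exchange scarcely changes. I therefore need CD and exchange on both proteins, sharing buffer, pH and temperature, with minimal dimer.

I'll send the fitted gain together with RT ln[k(parent)/k(variant)], using the slowest amide's rates. If they coincide within error, the group can tune to CD. If exchange is far smaller, I'll ask them to leave this protein out of the calibration until that is resolved.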